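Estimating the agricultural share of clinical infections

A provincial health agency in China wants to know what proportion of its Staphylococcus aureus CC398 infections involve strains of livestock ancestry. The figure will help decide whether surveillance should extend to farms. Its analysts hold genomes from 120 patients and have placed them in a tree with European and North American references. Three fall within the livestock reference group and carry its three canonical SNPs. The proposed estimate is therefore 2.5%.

The reference set contains no Chinese animal genomes. Without them, China's separate animal-adapted clade looks like another human branch, because it lies outside the classic livestock group and carries human SNP alleles. The numerator may therefore be too small.

Rebuild the recombination-masked core-genome tree with regional animal, farm worker and patient genomes, including methicillin-susceptible isolates. Overlay host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak. Count a patient isolate as regional livestock when it sits in a supported animal clade and lacks a complete immune evasion cluster. Expect tet(L) rather than tet(M) as supporting evidence, but never classify on one gene.

Then calculate the share as (classic livestock + regional livestock) / 120. Report unresolved isolates separately, and show how the share would change if they were included.

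No standard correction factor can replace this work, since the regional clade's frequency is poorly known. The revised figure measures ancestry, and attributing infections to animal contact also requires exposure histories.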